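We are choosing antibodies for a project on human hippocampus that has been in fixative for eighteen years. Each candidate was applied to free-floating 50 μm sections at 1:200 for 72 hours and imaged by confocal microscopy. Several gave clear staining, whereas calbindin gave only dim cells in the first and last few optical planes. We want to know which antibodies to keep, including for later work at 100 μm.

The brightness of a cell is roughly its autofluorescence plus a signal proportional to surviving epitope times the fraction occupied by antibody. Dimness can therefore reflect low occupancy as easily as epitope loss, and one incubation cannot justify rejecting calbindin.

Occupancy depends on delivery. Antibody binds as it diffuses inward, so the faces label first, while the bath may weaken. Fresh solution restores the supply and allows more time, which suggests this procedure without retrieval or clearing.

1. Shrink the autofluorescence term with 18–24 hours of ultraviolet light on sections in phosphate-buffered saline.
2. Permeabilize, block and shake in primary at 1:200 for 72 hours at 4 °C.
3. **Replace it with newly diluted primary for another 72 hours.** At 100 μm, do this twice.
4. Wash and apply secondary for two hours, repeating with fresh secondary at 100 μm.

The mechanism is plausible but unproven, so compare one, two and three rounds on adjacent sections, with no-primary controls and identical imaging. Plot background-subtracted intensity against depth, and take the fewest rounds that give proper morphology without a central dip. If three fail, try another calbindin antibody.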